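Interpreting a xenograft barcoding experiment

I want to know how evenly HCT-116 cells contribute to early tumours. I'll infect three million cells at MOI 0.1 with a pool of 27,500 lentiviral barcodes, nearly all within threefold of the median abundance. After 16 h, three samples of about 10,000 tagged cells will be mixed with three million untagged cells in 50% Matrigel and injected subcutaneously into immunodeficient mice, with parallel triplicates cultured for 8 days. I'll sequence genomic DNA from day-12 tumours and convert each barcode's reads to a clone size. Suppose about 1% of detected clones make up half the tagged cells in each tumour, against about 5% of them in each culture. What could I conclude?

You could conclude that HCT-116 cells contribute very unevenly to early tumours, and more unevenly than in culture. A small minority of clones dominates by day 12, with about a fivefold smaller fraction needed to supply half the tagged cells.

Unequal starting abundance could make common barcodes look like large clones, but it is far too small here. Drawing 10,000 cells from 27,500 barcodes gives about 0.36 founders per barcode, or roughly one for a barcode at three times the median. Most detected barcodes therefore mark one founder, and few mark more than three or four. The top 1% would start with roughly 3–5% of the tagged cells, nowhere near 50%. The cultures also come from the same infected pool, so library skew cannot explain the extra concentration in tumours.

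The pattern therefore reflects real differences in survival and expansion after injection. Clone sizes alone don't tell you whether the winners were intrinsically fitter or simply landed in favourable positions.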